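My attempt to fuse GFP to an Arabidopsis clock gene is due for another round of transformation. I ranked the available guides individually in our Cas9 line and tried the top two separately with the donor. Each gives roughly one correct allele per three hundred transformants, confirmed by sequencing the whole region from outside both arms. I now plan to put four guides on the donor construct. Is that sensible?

Yes, go ahead. Stacking guides risks depressing precise knock-ins where a single guide already achieves a few percent. Your best guides fall far below that, and poor targeting is where additional cassettes can help. Build the four-guide version and keep scoring complete alleles as you do now. Experience varies between labs, so confirm any gain by including your best single-guide construct in the same round and comparing precise counts with Fisher's exact test. Until you see an improvement, budget about 900 transformants for a 95% chance of one event.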